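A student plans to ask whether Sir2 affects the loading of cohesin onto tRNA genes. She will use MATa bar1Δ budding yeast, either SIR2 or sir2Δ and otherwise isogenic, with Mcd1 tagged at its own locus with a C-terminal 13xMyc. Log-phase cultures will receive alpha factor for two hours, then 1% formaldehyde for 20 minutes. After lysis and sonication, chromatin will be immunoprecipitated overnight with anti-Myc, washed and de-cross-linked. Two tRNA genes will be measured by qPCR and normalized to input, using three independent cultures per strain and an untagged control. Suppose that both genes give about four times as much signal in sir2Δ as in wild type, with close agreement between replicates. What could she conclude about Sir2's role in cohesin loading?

The important detail is the use of alpha factor on a sir2Δ strain. Sir2 silences HML and HMR, so a MATa cell lacking it also expresses the alpha information at HML. The resulting a1–α2 repressor turns off haploid-specific genes, including components of the pheromone response, and the cell ignores alpha factor. Deleting BAR1 prevents degradation of the pheromone but cannot restore the response. After two hours, the wild type will be arrested in G1 while the mutant is still cycling.

Could the strains then contain different amounts of tagged Mcd1? They almost certainly will. Mcd1 is cleaved at anaphase and remains scarce until it is made again in late G1, so cells arrested by alpha factor have little of it and little cohesin on their chromosomes. The cycling mutant culture will include many S phase and G2/M cells with abundant, bound cohesin. This pushes the result in the observed direction and could easily give a fourfold difference even if Sir2 has no role in loading. Input normalization corrects for the amount of DNA, and the untagged control measures background, so neither removes the effect. The replicates agree because the same difference in cell cycle stage arises each time.

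She therefore cannot conclude anything about Sir2's role in cohesin loading from this result.

She should compare the strains at the same stage, and one at which cohesin is present. She could arrest both in nocodazole, or delete HML in both to restore the mutant's pheromone response and release them from G1 into nocodazole. The second design, ideally with HMR deleted too, also removes the difference in cell type. She should confirm the arrests by flow cytometry and compare Mcd1 levels by western blot. A difference that persisted would show that Sir2 affects cohesin occupancy at these genes, although it could reflect either loading or retention.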